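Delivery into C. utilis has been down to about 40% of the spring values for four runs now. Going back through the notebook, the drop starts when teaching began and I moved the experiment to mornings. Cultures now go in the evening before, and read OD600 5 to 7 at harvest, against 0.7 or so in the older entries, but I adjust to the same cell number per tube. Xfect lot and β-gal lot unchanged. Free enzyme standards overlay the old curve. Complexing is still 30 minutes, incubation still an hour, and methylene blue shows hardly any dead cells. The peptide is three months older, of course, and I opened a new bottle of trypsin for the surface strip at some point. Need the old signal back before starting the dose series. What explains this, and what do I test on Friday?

Growth phase is much the likeliest explanation. Xfect delivery into C. utilis works best in early log phase, below OD600 1. At 5 to 7, cells are in mid log and take up less, which matching cell numbers cannot correct. The new trypsin is a distant second, if it strips harder or carries over into the lysate, and aged peptide comes last.

On Friday, run these in duplicate with equal cell numbers:

1. Use cells at OD600 0.7 with your current reagents. I expect this to restore the signal.
2. Use the dense overnight culture with the same complexes as your direct comparison.
3. Use cells at 0.7 with the old trypsin, or half the concentration of the new. If only this recovers, titrate the strip and add trypsin inhibitor before lysis.

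Include enzyme without peptide for each, so leftover surface activity doesn't pass for delivery. Keep the suspension buffer as it was in spring, since it strongly affects uptake: 10 mM MES, pH 6.0, without salt gives better delivery than PBS. If all stay low, try fresh Xfect.

To keep your mornings, inoculate three flasks on Thursday evening at fivefold dilution steps and take whichever is nearest 0.7 while still below 1. Calculate the middle one from your doubling time: at 90 minutes, 15 hours of growth needs a starting OD of about 0.0007. If they all overshoot, dilute to 0.15 in warm medium and allow at least two doublings.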